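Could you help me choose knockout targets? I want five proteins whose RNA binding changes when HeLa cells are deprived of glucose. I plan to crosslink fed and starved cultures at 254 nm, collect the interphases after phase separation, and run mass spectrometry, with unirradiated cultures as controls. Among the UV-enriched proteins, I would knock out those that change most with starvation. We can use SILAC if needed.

Make an RNase-dependent gel shift the requirement for a knockout. UV also enriches protein lacking detectable RNA, so your ranking could send you after nonbinders.

For each condition, pool equal amounts of heavy irradiated and light unirradiated cells before extraction. This is workable, although it hasn't been shown to outperform separate processing.

Clean each 200 µL guanidinium-phenol interphase suspension by emulsifying with about 7% chloroform and overlaying four parts 3.75 M lithium chloride in 50% isopropanol. Repeat slow inversion and a minute's rest at least four times. Vortex, pellet (14,000 × g, five minutes), wash in 95% methanol, remove DNA and reprecipitate.

Assuming equal background in both channels, bound/free = (heavy − light)/(2 × light). Test starvation effects only for ratios above 3, accepting that you will exclude some binders. Near that cutoff, changes may still reflect free protein.

Then blot your shortlist from equal, protease-free aliquots incubated with and without RNase Cocktail (2 µL per 15 µg RNA, minimum 0.2 µL; two hours, 37 °C). Include input and unirradiated material, and check that nucleolin strengthens while β-tubulin doesn't. Knock out candidates whose normal-mass band clearly strengthens only after UV, and hold the others for an independent in-cell assay.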